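**Measuring localised responses**

A geneticist would naturally assume that including every open stretch of a tissue's DNA gives the best chance of finding which regulatory proteins are affected by genetic variants. But a protein working in just one cell type gets buried under irrelevant regions. Testing each cell type's regions separately can uncover it.

Someone filming worms might similarly trust total body bending. However, bending comprises rhythmic undulation and turning, and one tends to grow as the other subsides, leaving the sum nearly flat. Both investigators lose a specific effect by combining it with things that behave differently.

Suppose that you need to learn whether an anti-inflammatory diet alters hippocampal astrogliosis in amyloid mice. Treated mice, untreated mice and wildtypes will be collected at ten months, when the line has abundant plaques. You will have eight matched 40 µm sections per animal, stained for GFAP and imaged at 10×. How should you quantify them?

These images also contain distinct populations, whose changes can dilute or offset each other once summed. Astrocytes clustered at plaques correspond to the single cell type. Those between plaques may lose GFAP as clusters grow, much as turning gives way to undulation. Whole-hippocampus coverage can then lie below wildtype despite focal astrogliosis, leaving the diet apparently nothing to treat. Many labs find increased totals instead, so check your cohort as follows.

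1. Outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Measure total coverage with one fixed threshold.
3. Obtain clustered coverage from that mask using Analyze Particles at 1400–Infinity µm², without watershed or hole filling.
4. Verify on pilot overlays that clusters survive and most isolated cells don't, then freeze the cutoff before comparing groups.
5. Pool sections within each animal, and report both coverages by subregion, since one may rise while the other falls.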